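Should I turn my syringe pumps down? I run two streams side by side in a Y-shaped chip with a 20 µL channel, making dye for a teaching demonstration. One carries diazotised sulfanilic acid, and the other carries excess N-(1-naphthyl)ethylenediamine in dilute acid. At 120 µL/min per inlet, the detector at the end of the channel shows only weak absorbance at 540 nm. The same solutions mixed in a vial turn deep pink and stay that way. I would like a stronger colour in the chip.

The usual approach is to slow the flow so that the reagents have longer to react, and its flaw is that byproducts also have longer to accumulate. That matters when a byproduct destroys the intermediate you need. In surface grafting with diazonium and iodide, for example, iodine forms alongside the aryl radicals and traps them. This is the likely reason those films are thickest at an intermediate flow, and why one finds that flow first and then adds thickness with run time.

Your second stream, however, contains an azo coupling partner. The dye forms without a radical intermediate, and there is no iodide to generate iodine. Your vial also shows that long contact gives strong, lasting colour. Go ahead and slow the pumps.

1. Divide channel volume by total flow to get residence time. You currently have 20 µL divided by 240 µL/min, or five seconds, which is brief for both diffusion between the streams and colour development.

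2. Try 30, 10 and 2 µL/min per inlet. These give 20 seconds, one minute and five minutes. Keep the two flows equal so that the reagent ratio stays fixed.

3. After each change, wait at least three residence times and confirm that the signal has settled.

4. Read absorbance at the same spot each time, against a reagent blank. Use fresh diazonium solution, and check that the readings remain within the detector's linear range.

5. Choose the fastest flow that gives enough colour for your audience.

Expect absorbance to rise and eventually level off as mixing and coupling approach completion. Slowing beyond that plateau only makes the demonstration take longer.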